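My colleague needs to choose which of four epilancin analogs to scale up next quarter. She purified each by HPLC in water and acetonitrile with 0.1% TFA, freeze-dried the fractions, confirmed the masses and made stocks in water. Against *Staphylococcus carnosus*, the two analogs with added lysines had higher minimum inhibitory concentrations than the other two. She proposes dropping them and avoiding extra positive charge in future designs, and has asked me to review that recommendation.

The ranking cannot support that decision yet. Freeze-drying leaves trifluoroacetate on basic residues, which can make epilancins appear much weaker even at levels too low to affect bacteria. Unequal carryover could therefore masquerade as an effect of the lysines, and correcting for salt weight would not solve this. She should dissolve each analog in 2 mM HCl, freeze it and lyophilize it, for at least three identical rounds. She can then make water stocks, measure their concentrations and rank them again. The effect on these analogs is untested, so she should assay untreated portions alongside.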